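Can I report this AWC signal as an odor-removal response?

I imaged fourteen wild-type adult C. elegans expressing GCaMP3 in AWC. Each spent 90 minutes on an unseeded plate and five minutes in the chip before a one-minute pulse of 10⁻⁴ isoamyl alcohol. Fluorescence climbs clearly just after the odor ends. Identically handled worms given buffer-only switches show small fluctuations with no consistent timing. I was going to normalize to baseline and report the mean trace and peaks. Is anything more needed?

Yes, you can report it that way, and your planned analysis is enough.

The preparation that causes trouble is imaging adults straight from a bacterial lawn. Feeding can suppress the AWC removal response so thoroughly that the average is flat after a one-minute pulse. Your plates were unseeded, however, so every animal had been without food for 95 minutes at stimulation. That concern does not apply, and a rise is what you should expect.

Take F₀ as the mean fluorescence in the same baseline window for every recording, then compute ΔF/F₀ = (F − F₀)/F₀. Align the traces to odor removal and show their mean, with each animal's peak plotted beside the buffer-only peaks. Those controls already account for noise and for any spontaneous transients associated with starvation.

Put the 95 minutes in your methods and keep that timing for future groups. Findings on suppression by feeding vary among labs, so check worms straight from food yourself if you ever extend the claim to fed animals. Your present conclusion needs no extra group.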